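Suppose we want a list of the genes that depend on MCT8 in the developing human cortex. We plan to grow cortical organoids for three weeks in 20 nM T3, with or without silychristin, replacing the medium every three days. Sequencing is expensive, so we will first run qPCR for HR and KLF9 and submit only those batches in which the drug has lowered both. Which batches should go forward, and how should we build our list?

In brain organoids fed this way, weeks of silychristin push T3-responsive transcripts above the level reached with T3 alone. Our filter would therefore discard batches in which the drug worked. My own suspicion is that the controls run short of hormone between feeds while the treated wells keep more.

So choose batches by what disappears from the medium. Pretreat for 24 hours with 100 µM silychristin, then add T3 with the drug. Keep T3-only and organoid-free wells alongside. Seventy-two hours after the last full change, assay T3 by ELISA or LC-MS/MS, and check viability, since dying tissue consumes less too. Expect controls to lose about 80% and inhibited cultures of the same line to lose less.

The deiodinase inhibitor iopanoic acid also spares T3 and raises these transcripts. To separate the two, measure 3,3′-T2 and 3′-T1 by LC-MS/MS. T2 is about 40% of their sum with silychristin and over 90% with iopanoic acid.

We will sequence healthy batches with reduced T3 loss, and list genes moving in either direction as silychristin-responsive candidates.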